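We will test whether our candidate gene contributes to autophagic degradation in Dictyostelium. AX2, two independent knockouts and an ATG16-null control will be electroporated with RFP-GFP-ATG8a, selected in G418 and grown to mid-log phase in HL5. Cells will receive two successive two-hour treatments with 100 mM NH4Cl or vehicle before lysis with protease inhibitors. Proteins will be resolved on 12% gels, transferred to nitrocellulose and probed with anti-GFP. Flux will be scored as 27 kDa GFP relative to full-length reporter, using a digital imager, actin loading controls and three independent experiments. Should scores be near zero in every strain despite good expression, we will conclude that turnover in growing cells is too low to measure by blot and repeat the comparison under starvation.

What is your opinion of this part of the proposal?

For a 27 kDa band to appear, the reporter must reach the lysosome, be cut on both sides of GFP, and leave that GFP intact long enough to accumulate. A score near zero could reflect failure at any of those steps, and only the first means little autophagy.

Several worries fall away quickly. Acid quenches GFP fluorescence, but that does not matter to an antibody on a blot. Protease inhibitors limit cleavage after lysis, and the ATG16-null strain helps identify fragments made independently of autophagy. Although 100 mM ammonium chloride sounds severe, Dictyostelium lysosomes are very acidic, and repeated high doses are a reasonable way to slow digestion enough for fragments to survive. The dose could be imperfect, but it is not our first suspect.

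Now let's draw the reporter. GFP sits in the middle, with RFP on one side and ATG8a on the other, totalling roughly 70 kDa. Removing ATG8a from a simple GFP fusion releases free GFP. Removing it here leaves RFP joined to GFP, at roughly 55 kDa. Both domains are compact and resist proteases, so unless their linker is cut efficiently, that may be the main product, particularly when we are deliberately weakening proteolysis. Where digestion goes further, RFP may outlast GFP and be invisible to our antibody.

We could therefore have brisk turnover in AX2 and none in the ATG16-null strain, yet score both near zero. Good expression would not distinguish them, and nothing in the design shows that this reporter can yield the band being scored. Starvation could simply reproduce the same blind spot.

I am fairly confident that the proposed reading risks mistaking a reporter limitation for low turnover, though less sure which fragment will dominate. I would make two changes before moving to starvation. Score the roughly 55 kDa product alongside free GFP, and reprobe with anti-RFP to identify it and detect free RFP. Fragments present in AX2 but depleted in the ATG16-null strain would then be our measure of flux.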